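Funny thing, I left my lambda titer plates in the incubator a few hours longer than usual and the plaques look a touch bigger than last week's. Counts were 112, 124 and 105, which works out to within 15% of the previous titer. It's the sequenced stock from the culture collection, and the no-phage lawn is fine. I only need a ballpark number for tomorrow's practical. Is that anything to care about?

No, that's nothing to worry about. Plaques can keep widening while the lawn is still growing, so a few extra hours can easily leave them a touch bigger. Each one still started from a single infectious particle, so the titer is unaffected as long as you can count them separately.

Your counts average about 114, and their spread is what you'd expect from counting statistics alone. Agreement within 15% of last week is good for a plaque assay, so go ahead and use this titer.

For tomorrow, the dilution and volume you just plated should give the students around 100 plaques per plate. Having them plate a tenfold dilution on either side will cover most pipetting slips. If you'd like to show them an example, seal today's plates and keep them upside down in the fridge.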